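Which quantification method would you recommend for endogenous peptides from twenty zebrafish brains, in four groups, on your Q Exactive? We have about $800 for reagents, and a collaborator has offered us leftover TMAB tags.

I'd use label-free quantification, with each brain run separately. Twenty samples is manageable, and you keep peptides with no free amine. I'd decline the TMAB, since it readily loses trimethylamine during HCD, which hampers identification, and old NHS esters may have hydrolyzed. Impurities in some batches also modify Tyr, His and Cys unevenly between channels, so with untested tags you would have to exclude every peptide containing those residues from quantification.

Heat-inactivate each brain immediately after dissection, extract consistently, pass through a prerinsed 10 kDa filter and desalt on C18 tips. Spend the money on those supplies, low-binding tubes and a peptide standard mix added at extraction.

Start with a 90 minute nanoLC gradient, 70,000 MS1 resolution, top 10 acquisition and a normalized collision energy near 27. Run five randomized blocks, each containing one brain per group, with a pooled QC between blocks. Search without enzyme specificity, allowing amidation, pyroglutamate, acetylation and oxidation, and compare aligned MS1 areas. Try a spare brain first to establish the injection amount.

If your chromatography drifts or instrument time is tight, reductive dimethylation is the affordable alternative. Triplex labeling with two brains and a pooled reference takes ten runs. TMT is attractive for weak samples, but probably only fits your budget if someone shares a kit.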